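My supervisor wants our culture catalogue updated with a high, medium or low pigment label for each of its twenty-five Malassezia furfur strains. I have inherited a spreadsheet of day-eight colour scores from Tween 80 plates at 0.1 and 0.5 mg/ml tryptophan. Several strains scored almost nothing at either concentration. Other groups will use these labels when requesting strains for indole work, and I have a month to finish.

Two doses agreeing feels reassuring, but both share one base. Within this range, Tween 80 agar can leave a perfectly able strain nearly colourless. Tryptophan as the nitrogen source is only part of the requirement, since separate carbon and inorganic sulfur also favour pigment. Adding cysteine or methionine would not substitute for sulfate.

So I need fresh plates for all twenty-five. For each litre I will use 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar, leaving out peptone and ammonium. I will run 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, photograph on days 4 and 8, and grade colonies and halos against their own controls before the colour saturates.

Whatever stays pale goes onto peptone-free mDixon for ten days, since neither base is proven better. Strains that brown there get the label "medium-dependent". I will reserve "low" for those pale on both, with normal growth and LC-MS confirmation. Each entry will state the medium.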